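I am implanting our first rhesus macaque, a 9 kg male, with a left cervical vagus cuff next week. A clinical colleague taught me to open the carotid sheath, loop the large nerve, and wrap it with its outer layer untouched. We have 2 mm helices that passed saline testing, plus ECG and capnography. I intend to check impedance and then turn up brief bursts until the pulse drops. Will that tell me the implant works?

Separate the sympathetic trunk from the vagus before cuffing, then judge the implant by breathing. In macaques these nerves often touch and sometimes fuse, so the clinical technique can enclose both with perfectly normal impedance.

1. Mobilize about 3 cm and follow the trunk throughout under magnification. If it seems missing, suspect fusion.
2. Dissect a distinct trunk away. For a fused one, delicately open the common epineurium and part the nerves without damaging fascicles.
3. Place the contacts, then the anchor, leaving the trunk outside all three.
4. With him breathing spontaneously on propofol, give 30-second biphasic trains at 30 Hz and 100 µs per phase, with rests of at least 30 seconds on either side. Brief bursts end before breathing responds.
5. Increase from 0.2 mA, calculating 100 × (rate − baseline) / baseline. Accept reproducible respiratory slowing exceeding 20%, expected around 1 mA.

The pulse should barely drop, so do not chase bradycardia. If it climbs, inspect for trapped sympathetic tissue, reseat, and test again. That warning sign rests on little evidence, and its absence cannot prove purely vagal stimulation.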